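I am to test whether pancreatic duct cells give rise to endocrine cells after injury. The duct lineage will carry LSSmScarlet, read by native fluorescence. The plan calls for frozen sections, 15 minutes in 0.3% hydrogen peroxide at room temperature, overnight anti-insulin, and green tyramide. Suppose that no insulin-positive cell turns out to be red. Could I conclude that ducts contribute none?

That conclusion would rest on the absence of a signal, sought after chemistry chosen to reveal something else. Whatever inactivates an unwanted activity in tissue may inactivate a wanted one too, and an erased label looks exactly like one that was never there.

Here I would be suppressing endogenous peroxidase while also exposing my lineage mark. The error runs towards missing duct-derived cells, so I could reject a real contribution. A few glowing ducts wouldn't reassure me, since partial loss removes weak expressers first.

I could conclude nothing from that negative. This block, though at the bottom of the usual range, can quench LSSmScarlet completely. Insulin is abundant, so I will drop both peroxide and tyramide and use a far-red fluorescent secondary. First I will photograph labelled cells, run the entire revised protocol, and photograph them again with the same settings, keeping one section in buffer for comparison. I will interpret an absence of red endocrine cells only if background-subtracted intensity and the number of faint cells both hold up.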